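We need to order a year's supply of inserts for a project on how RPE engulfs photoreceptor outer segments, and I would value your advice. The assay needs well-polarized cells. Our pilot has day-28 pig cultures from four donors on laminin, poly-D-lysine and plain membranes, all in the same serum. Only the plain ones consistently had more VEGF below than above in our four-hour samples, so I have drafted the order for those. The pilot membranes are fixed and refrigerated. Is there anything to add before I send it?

Sending that order now could commit you to a year on the wrong surface. Over four hours, coated inserts can yield equal or mainly apical VEGF even when their cells are well polarized, so your pilot has not yet eliminated either coating. The reason for this behavior remains uncertain.

Your stored membranes can settle the purchase. Keep a portion for junction and actin staining, infiltrate the rest with sucrose and prepare 10 µm frozen cross-sections. Label nuclei and the basolateral channel BEST1. At about 63×, outline the apical and basolateral signals and divide the summed brightness of each by its area. The basolateral result divided by the apical result is your index, and it exceeds one in correctly polarized cells.

Buy the surface with the best average over the four donors, as long as it also shows continuous ZO-1, circumferential actin and few mesenchymal cells. Should the averages differ by less than the donors do, buy on resistance, morphology and the share of usable cultures. Plain membranes may still win, but the VEGF readings should only support that decision.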